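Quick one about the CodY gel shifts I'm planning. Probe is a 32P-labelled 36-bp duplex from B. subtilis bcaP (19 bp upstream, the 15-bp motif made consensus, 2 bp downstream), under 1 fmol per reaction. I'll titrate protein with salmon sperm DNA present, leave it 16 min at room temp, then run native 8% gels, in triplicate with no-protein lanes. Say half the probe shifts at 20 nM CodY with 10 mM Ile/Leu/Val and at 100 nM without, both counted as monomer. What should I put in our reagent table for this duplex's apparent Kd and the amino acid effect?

The obvious reading is that the half-shift points give apparent Kd values of 20 nM and 100 nM. Under 1 fmol of probe in, say, 10 µL is below 0.1 nM, so the probe takes up too little CodY to distort either midpoint.

What gives me pause is the short flank. With only 2 bp downstream of the motif, CodY could lose contacts it makes on the whole promoter and bind more weakly. That would matter if you were quoting an affinity for the native promoter, but your entry describes this duplex, and any lost contacts are simply part of its affinity. Both titrations also use the same DNA, so the comparison is like for like.

The straightforward reading holds. Enter "36-bp bcaP consensus duplex: apparent Kd about 20 nM with 10 mM Ile/Leu/Val and about 100 nM without (CodY monomer; gel shift, room temperature, salmon sperm DNA present)." Record the amino acid effect as a roughly fivefold increase in apparent affinity.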